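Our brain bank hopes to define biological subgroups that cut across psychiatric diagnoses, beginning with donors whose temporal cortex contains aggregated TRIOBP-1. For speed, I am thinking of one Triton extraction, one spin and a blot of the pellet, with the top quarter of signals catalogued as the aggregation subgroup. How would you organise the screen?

A single Triton extraction leaves actin behind, and TRIOBP-1 is an actin-binding protein. Your top quarter could therefore miss the donors you want. Mild pellets from some schizophrenia and depression cortex carry around half the control signal, even though stringent pellets reveal the protein far more frequently in patients.

Add dense sucrose washes, overnight high salt with DNase, and two washes in 0.5% sarkosyl. Require a pilot pellet to lose actin and retain a known aggregate. Then define your subgroup by a detectable stringent band, read blind to diagnosis.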